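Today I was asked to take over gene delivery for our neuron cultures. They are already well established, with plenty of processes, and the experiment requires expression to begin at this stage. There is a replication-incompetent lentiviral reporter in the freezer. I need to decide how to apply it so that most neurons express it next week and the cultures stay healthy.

Access is my main concern. Neurons this mature sit in hyaluronan that probably screens out particles, so vector by itself would leave some needlessly unlabelled. I will make fresh, triple-strength bovine testicular hyaluronidase in complete medium, dilute it into the wells to 30 U/mL as I add vector, and let both sit for two full days at minimum. That should widen coverage without measurably increasing death, but I must not push the dose. Since the evidence is slight, sister wells without enzyme will be my check on expression, viability and cell shape.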